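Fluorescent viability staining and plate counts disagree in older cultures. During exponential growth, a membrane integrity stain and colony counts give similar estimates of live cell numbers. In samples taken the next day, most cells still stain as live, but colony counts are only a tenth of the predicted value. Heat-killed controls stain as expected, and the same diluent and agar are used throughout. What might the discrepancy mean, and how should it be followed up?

Most likely, many cells in the older cultures have lost the ability to form colonies while their membranes remain intact. They may be dead but not yet leaky, or injured and unable to recover on the usual agar. Acid accumulation, starvation and oxidative stress can all do this. Heat-killed controls show only that the stain detects gross membrane damage, so they do not validate it for gradual death.

The other main possibility is clumping or chain formation, since ten attached cells produce one colony. This is the quickest explanation to check. Examine young and old samples by microscopy, counting both individual cells and separate particles. If particle counts match colony counts, aggregation probably explains the gap, and vortexing with a little Tween 80 or brief, mild sonication should narrow it.

If the cells are mostly single, test for injury. Plate the same dilutions on the usual agar and on a nonselective agar containing about 0.1% sodium pyruvate or added catalase, which remove peroxide. Include an exponential culture as a control, and incubate for two to three times longer than usual, marking colonies as they appear. Higher counts with the supplement indicate peroxide-sensitive cells, while late colonies indicate a prolonged lag. Use spread plates, since molten agar can kill stressed cells.

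If the gap persists, a most probable number series in broth will reveal cells that can grow only in liquid. A membrane potential or respiration stain adds evidence of activity, although it cannot show that cells will divide. The term "viable but nonculturable" is best reserved for cases where resuscitation is demonstrated in samples diluted enough to exclude ordinary survivors.

A time course of CFU, staining and pH will show when the decline begins, and whether earlier harvesting, stronger buffering or less sugar is likely to help. Meanwhile, report the measurements separately as membrane-intact cells and CFU, and rely on CFU wherever the ability to grow is what matters.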